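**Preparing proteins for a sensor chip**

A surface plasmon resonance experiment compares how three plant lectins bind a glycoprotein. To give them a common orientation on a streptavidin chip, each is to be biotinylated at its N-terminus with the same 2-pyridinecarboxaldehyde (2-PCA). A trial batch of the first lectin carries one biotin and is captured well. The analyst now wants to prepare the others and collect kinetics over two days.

Capture shows that biotin is present but cannot locate it. Selectivity and stability belong to each protein–reagent pair, and 2-PCAs can leave lasting adducts at sites that are neither the N-terminus nor lysine. A misplaced biotin changes orientation, while a detaching one can mimic dissociation.

Before committing, treat aliquots of every lectin with two different 2-PCAs and an alternative such as a triazolecarbaldehyde. Record intact masses before and after 24 hours of dialysis at 4 °C. Where multiple additions survive, the singly biotinylated material is also suspect, so locate its label by digestion and tandem mass spectrometry or change reagent. Evidence for these adducts is narrow, and their frequency is unknown.

Next, hold the conjugates at storage and run temperatures for the length of the experiment, dialyzing so that released reagent cannot reattach. Calculate loss as 1 − (current labeled fraction / initial labeled fraction). Two days may remove nothing or over half, even in the cold. Give each lectin the reagent that leaves the most single, N-terminal biotin at the final injection.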